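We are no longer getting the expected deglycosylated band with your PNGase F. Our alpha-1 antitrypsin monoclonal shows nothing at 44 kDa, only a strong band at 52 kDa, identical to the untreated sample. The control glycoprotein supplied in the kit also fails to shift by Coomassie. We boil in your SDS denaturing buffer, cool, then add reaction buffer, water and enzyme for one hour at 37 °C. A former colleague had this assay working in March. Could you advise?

The likeliest cause is missing NP-40, which is not among the steps you list. SDS in the denaturing buffer inhibits PNGase F unless this nonionic detergent is added first, which would explain why both your sample and the control fail to shift.

Please repeat both using this typical 20 µL reaction, checking the volumes against your kit insert:

1. Heat 10 to 20 µg of protein in 10 µL of 1× denaturing buffer at 100 °C for 10 minutes.
2. Cool on ice and spin briefly.
3. Add 2 µL of 10× reaction buffer, 2 µL of 10% NP-40 and 5 µL of water, then mix.
4. Add 1 µL of PNGase F last and incubate for one hour at 37 °C.
5. Run each digest beside a matching reaction without enzyme.

NP-40 usually comes in a separate tube, so it is easily dropped from an inherited protocol. If yours is missing, Triton X-100 at 1% final generally works too.

If the control shifts but your antitrypsin gives intermediate bands, use less protein or digest for four hours to overnight. If the control still fails, or you were already adding NP-40, the enzyme has probably lost activity since March. In that case, check its expiry and storage, try a fresh vial, and send us the lot number and gel image.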